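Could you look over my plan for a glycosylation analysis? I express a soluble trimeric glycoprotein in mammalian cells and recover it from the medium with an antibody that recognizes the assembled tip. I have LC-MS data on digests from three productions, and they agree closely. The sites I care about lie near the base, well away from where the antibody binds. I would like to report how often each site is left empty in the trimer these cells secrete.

Your data describe the trimers that the antibody caught. An antibody that depends on conformation selects a subpopulation, which can be better glycosylated anywhere, including the base. Occupancy can come out around 20 percentage points too high, or more, and all three productions would share that error.

Express a tagged version and split each of at least two independent harvests. Purify one half as before. Capture the other through the tag, then collect the trimer peak by size exclusion to remove monomers and dimers. Check it on a native gel, which confirms size but cannot establish folding.

Digest and analyze both halves identically. For each site, divide the glycosylated peptide signal by the sum of the glycosylated and unglycosylated signals. Compare the difference between routes with the spread between productions, site by site, because an average hides a few large shifts.

Report the tag-purified values for secreted trimer, and label each number with its route. Evidence for the size of this bias is limited, so measure it for your protein instead of subtracting a fixed amount.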